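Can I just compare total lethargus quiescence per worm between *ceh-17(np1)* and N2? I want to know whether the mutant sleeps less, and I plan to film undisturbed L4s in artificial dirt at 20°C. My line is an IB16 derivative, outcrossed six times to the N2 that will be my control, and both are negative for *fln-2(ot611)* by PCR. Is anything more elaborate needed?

Yes, you can compare the totals directly. They mislead when the mutant is the original IB16 stock, whose genetic background hides the drop in lethargus quiescence. That stock also carries *fln-2(ot611)*, which may or may not be the reason. Your line is already outcrossed to its own control and neither strain has the allele, so that concern does not apply.

Raise the strains together and record both in each session. With frames 2 seconds apart, score an interval as quiescent if the worm moves by less than 1% of its body size. Add up quiescent time across lethargus using the same rules for both strains, so that each animal contributes one number. Then report the difference between genotypes with a confidence interval, allowing for recording day if you use several sessions.

You should expect less quiescence in the mutant, since outcrossed *np1* animals have briefer sleep bouts and longer spells of movement. Use the strains you have and run the comparison as planned.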